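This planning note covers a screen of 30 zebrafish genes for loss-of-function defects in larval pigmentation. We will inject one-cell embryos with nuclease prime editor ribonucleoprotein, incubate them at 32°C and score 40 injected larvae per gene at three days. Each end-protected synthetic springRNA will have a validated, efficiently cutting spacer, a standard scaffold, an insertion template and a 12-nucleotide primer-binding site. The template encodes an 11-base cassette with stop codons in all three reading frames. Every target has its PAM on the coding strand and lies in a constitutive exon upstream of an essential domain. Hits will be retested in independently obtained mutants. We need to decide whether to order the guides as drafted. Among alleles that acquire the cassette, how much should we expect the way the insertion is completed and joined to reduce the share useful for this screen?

The main concern is that these insertions are often imprecise, so what matters is where the errors fall relative to your stop codons.

After cutting, the primer-binding site anneals to the free 3′ end of the PAM-containing strand, and reverse transcriptase extends that end. Because your PAMs are all on the coding strand, the cassette is written directly onto the upstream coding sequence, in the direction of translation.

Reverse transcriptase may then continue past the template into the scaffold. With no homology arm to favor removal of that extra DNA, end joining can retain it. This would spoil a precise tag, but here the scaffold-derived bases lie downstream of the cassette, so the ribosome stops before reaching them. The same applies to small indels where the extended end joins the other side of the break.

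Could the reading frame defeat you? The upstream junction is set by priming and should usually be clean, and stops in all three frames cover a shift anyway. Incomplete copying or trimming could remove the one stop that is in frame, but many such alleles would still be frameshifted. To escape, an allele would generally have to lose that stop, preserve the frame and encode a tolerated change.

Could a stopped allele still work? Escape from nonsense-mediated decay would leave a protein lacking its essential domain, and constitutive exons exclude routine bypass by another isoform. Induced exon skipping or downstream reinitiation remains a gene-specific risk, but either could also affect a perfect insertion.

I therefore expect completion and joining to cause little reduction in the useful share of cassette-bearing alleles, even if the share with an exact 11-base insertion is considerably lower. I am confident of that from the orientation, although the facts do not support a precise percentage. Order the guides as drafted.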